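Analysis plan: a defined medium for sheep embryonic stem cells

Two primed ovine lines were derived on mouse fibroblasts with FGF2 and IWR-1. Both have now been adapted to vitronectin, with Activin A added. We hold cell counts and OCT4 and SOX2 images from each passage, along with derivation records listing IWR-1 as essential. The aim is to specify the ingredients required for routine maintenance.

IWR-1 was classed as essential while feeders, a probable WNT source, were present. Bovine cells can retain both markers without it on vitronectin, but laboratories disagree and sheep may differ, so we will retest it.

Each line will receive 2.5 µM IWR-1, 3 µM CHIR99021, both or neither for five passages, alongside withdrawal on feeders. We will compare growth and staining. If CHIR99021 alone is the only vitronectin arm losing markers, we will conclude that the cells remain WNT-sensitive but need no inhibitor in the short term. Permanent omission will require stability, karyotype and differentiation checks.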